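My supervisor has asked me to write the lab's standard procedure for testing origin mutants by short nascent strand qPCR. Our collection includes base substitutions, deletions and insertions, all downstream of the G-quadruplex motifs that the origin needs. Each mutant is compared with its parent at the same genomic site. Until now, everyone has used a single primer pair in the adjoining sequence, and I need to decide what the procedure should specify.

The first question for any mutant should be whether the edit changes the spacing between motifs and amplicon. Substitutions do not, so they can keep our usual pair. Deletions draw it closer and can exaggerate activity, while insertions push it away. Even with long strands, under 200 bp can mean about a twofold difference. That figure is weakly established, so nobody should use it to rescale old data.

For those mutants, I will require matched distances. Zero is the last required motif's 3′ end, counting downstream on the G-rich strand. Users choose one distance, D, such as 330 bp, and centre an insert-specific amplicon D − L bp into the shared flank, where L is the motif-to-flank length. The tolerance is about 20 bp.

They should calibrate each pair on that line's genomic DNA, normalise to a strong endogenous origin in the same preparation with copy number considered, and read background about 5 kb away. Finally, they should plot all usable pairs against distance for at least two independent clones. Only a consistent gap supports changed strength, and shifted or widened profiles cannot be ranked from one amplicon.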